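Anyone measuring seawater surfactants might assume that mixing two extracts simply adds their signals. Instead, the negatively charged compounds can make the positively charged ones vanish from a dye assay, probably by pairing up and keeping the dye off.

Similarly, blood extracts washed with chloroform give too little signal in an enzyme assay for oxidised glutathione. Traces of solvent are the probable culprit, and unextracted standards never encounter them. Both readings depend on what else is in the tube.

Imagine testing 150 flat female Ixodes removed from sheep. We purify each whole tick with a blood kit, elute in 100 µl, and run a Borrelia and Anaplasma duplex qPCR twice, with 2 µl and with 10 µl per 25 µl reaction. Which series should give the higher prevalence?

Five times the sample means five times its contaminants, and those can outweigh the gain in target. Tick extract is our mixed sample and amplification our vulnerable readout, so the 10 µl series may miss more infections.

What analogy cannot tell you is the pattern. Host-collected ticks, even flat and purified, can give complete failures in some extracts and normal Cq values in the rest, with the two targets affected differently. Results vary between laboratories, so settle it locally. Spike both targets into reactions with 40–50 negative extracts at each volume, and count failures per target. Provided 2 µl produces none, base your survey on duplicate wells at that volume.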